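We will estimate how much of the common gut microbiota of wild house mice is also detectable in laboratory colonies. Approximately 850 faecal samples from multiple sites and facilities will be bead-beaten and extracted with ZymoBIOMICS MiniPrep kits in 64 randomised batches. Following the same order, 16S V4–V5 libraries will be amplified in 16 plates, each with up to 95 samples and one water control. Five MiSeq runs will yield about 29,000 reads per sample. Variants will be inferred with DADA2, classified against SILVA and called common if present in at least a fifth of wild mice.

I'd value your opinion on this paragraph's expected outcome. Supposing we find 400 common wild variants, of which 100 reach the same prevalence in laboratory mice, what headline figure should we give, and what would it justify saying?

The headline figure is 25%: a quarter of the variants common in wild mice were also common in the laboratory mice sampled. Give the one-fifth threshold alongside it, since some of the other 300 may be detectable at lower prevalence. The figure describes 16S variants, so it does not establish shared strains or their share of bacterial abundance.

I considered whether reagent contaminants could inflate the overlap, as the water controls cover amplification but not extraction. To do so, kit DNA would have to compete appreciably with sample DNA. Faeces contain so much bacterial DNA that this is very unlikely to account for a meaningful part of 100 shared variants. Occasional transfer between wells is also unlikely to lift many variants to a fifth of laboratory mice, and randomisation keeps batch effects from tracking mouse origin.

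The depth is adequate, since a variant at 0.1% abundance should yield about 29 reads. You can reasonably report that three quarters of common wild variants were uncommon or undetected in these colonies.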